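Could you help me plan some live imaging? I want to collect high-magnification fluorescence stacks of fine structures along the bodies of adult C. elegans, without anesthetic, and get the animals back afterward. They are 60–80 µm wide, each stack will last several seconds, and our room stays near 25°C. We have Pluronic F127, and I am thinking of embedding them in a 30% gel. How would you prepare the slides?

Adult worms go on crawling in 30% F127 after it has set. The mid-body travels roughly 100 µm in five seconds, so embedding alone will smear details and put your slices out of register. A light squeeze with 40 µm spacers still allows about 25 µm. What matters most is flattening the animals to half their diameter or slightly less, which brings mid-body and tail movement down to 1–2 µm per five seconds, probably through friction against the glass.

1. Suspend 30 µm polystyrene beads in 30% w/v F127, and keep it liquid at 4°C. You need the gel too, since the same gap in buffer leaves about 10 µm of motion at mid-body and over 100 µm at the ends. Avoid 15 µm beads, which let adults burst.

2. Place the worms in 10 µL of buffer on a slide. Apply the suspension around the drop and on a coverslip.

3. Within two minutes, press the coverslip evenly down until it rests on one layer of beads. The beads only set the gap, so the pressing is essential. Let the gel set at room temperature.

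4. Check your setup, because results vary between labs, even on whether gel alone holds worms. Take a short time-lapse with and without compression, and compare your target's movement during one stack with the finest detail you need. Don't substitute the speed at which worms cross a gel layer, which can be about ten times lower than their crawling speed.

5. Image promptly. Ten minutes is well tolerated, whereas an hour slows later thrashing by about a fifth.

6. Lift the coverslip and dissolve the gel in buffer to recover the animals.

The front 50 µm of the head will still swing tens of microns, and internal structures will shift a few microns. Order the 30 µm beads and aim your first stacks at the mid-body.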